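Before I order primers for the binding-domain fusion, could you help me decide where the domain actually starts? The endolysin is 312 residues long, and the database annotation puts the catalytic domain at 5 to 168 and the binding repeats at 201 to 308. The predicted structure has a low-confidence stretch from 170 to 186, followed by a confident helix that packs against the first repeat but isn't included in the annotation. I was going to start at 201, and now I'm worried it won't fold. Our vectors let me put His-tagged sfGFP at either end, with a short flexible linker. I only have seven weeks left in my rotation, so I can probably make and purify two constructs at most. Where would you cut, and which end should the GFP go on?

I'd start at about residue 180 and run through to 312. The confident helix probably belongs to the binding domain, so cutting at 201 risks poor folding, while 180 leaves a few flexible residues ahead of it.

Put His-sfGFP at the N-terminus, where it takes the place of the catalytic domain.

For your second construct, use the same fragment with sfGFP-His at the C-terminus, in case tag position affects expression or binding. Clone both in parallel, remembering that this version needs a start codon and no stop before GFP.

Before purifying, test the cleared lysates on target cells, wash, and compare with a GFP-only control under the microscope. You may then only need to purify one.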